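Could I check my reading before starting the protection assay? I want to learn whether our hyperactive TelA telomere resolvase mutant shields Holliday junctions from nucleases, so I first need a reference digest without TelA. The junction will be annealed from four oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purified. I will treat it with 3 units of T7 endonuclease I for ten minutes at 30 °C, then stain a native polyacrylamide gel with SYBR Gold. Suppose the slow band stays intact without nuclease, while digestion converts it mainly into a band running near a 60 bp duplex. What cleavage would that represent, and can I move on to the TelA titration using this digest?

T7 endonuclease I is a dimer that recognises a four-way branch and nicks two opposing strands close to the crossover. The standard gel assay works because a small, immobile junction migrates slowly and its resolution products behave as ordinary linear DNA. Four 30 bp arms total 120 bp, so paired incisions give two molecules of about 60 bp, each containing two arms and a nick. Either cleavage orientation yields the same sizes, making one product band the expected outcome.

Other routes to that band fit poorly. A single nick leaves the four arms held together by base pairing, so the molecule remains slow. Removal of individual arms would give material near 30 bp and three-armed intermediates, while extensive cutting opposite the product nicks would also accumulate 30 bp fragments. A dominant band near 60 bp argues against both.

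Spontaneous separation into duplexes requires branch migration through homologous arms, which these unrelated sequences prevent. The arms are also stable at 30 °C, gel purification removes incomplete assemblies, and the intact untreated sample shows that conversion depends on nuclease. SYBR Gold reveals all the major products, so no fragment is hidden by the position of a label. The native gel does not map the incisions, but a protection assay does not need that information.

The remaining consideration is whether the digest gives a usable starting point. Mostly converted substrate with a discrete product leaves plenty of range for detecting reduced cleavage, and nothing described suggests destructive overdigestion. Whether TelA competes successfully is what the titration will measure.

Read the band as junction resolution by paired cuts on opposing strands near the branch point, producing two comigrating nicked duplexes of about 60 bp. This interpretation is highly likely to be right. Proceed to the TelA titration with this digest as the reference.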